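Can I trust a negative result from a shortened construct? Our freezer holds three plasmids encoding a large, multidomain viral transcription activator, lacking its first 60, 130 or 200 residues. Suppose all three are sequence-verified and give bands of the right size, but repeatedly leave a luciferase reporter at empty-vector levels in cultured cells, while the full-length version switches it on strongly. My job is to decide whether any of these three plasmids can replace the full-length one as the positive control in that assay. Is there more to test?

No, those results would answer your question.

You would need more if you meant to claim that the N-terminal region is essential. Overlapping truncations can all suffer from the same defect, so their failure does not prove that the lost sequence is needed. There is a herpesvirus protein in which shorter deletions leave detectable but inactive protein in cultured cells, yet a longer deletion works in part. Nobody knows why. That possibility is the reason to remove a whole region and assay what is left before declaring it necessary.

But you are choosing among three particular plasmids, and you would have tested each one directly in the assay where it would be used. Even if some longer deletion turned out to activate the reporter, these three would still be useless as positive controls. Your sequencing, blot, full-length control and empty vector cover the usual checks.

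Record that these three alleles are present but inactive in the reporter assay, and keep using the full-length plasmid.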